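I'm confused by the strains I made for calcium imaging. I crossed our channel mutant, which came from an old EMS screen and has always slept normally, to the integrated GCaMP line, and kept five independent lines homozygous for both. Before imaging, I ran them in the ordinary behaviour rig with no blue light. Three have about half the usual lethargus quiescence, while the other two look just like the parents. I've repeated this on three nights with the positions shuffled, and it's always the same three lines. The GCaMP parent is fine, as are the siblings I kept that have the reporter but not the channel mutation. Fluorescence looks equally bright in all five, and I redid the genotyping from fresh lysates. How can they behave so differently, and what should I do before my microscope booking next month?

My best bet is that a second locus segregated in your cross. Old EMS strains carry many background mutations, and each of your five lines inherited a different set. There are three possibilities, likeliest first.

1. The channel mutation really does reduce sleep, but the original strain carries a suppressor that three lines lost. This fits both normal parents and the normal siblings, and a clean allele would reveal the phenotype.
2. The defect needs the channel mutation plus something from the GCaMP strain, such as a background enhancer. A clean allele would then sleep normally, and outcrossing the reporter should remove the effect.
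3. A background combination reduces sleep regardless of the channel, and your reporter-only siblings missed it by chance. This matters mainly if you kept only a few, and backcrossing is the fix.

The quickest test is to record an independent, outcrossed allele of the channel, so order one now, or recreate yours in N2 by CRISPR. Short sleep would strongly support the first explanation. Rescuing a short-sleeping line with the wild-type gene would also show that the channel matters, though it wouldn't separate the first two.

This week, cross one short-sleeping and one normal line to N2. From each, recover ten or so independent channel homozygotes and a few wild-type siblings, track the reporter, and record their progeny. With an unlinked suppressor, all the mutant lines from the short sleeper should sleep poorly, and short sleepers should reappear from the normal line. With an enhancer, only some from the short sleeper will. Allow two to three weeks.

Also genotype your lysates and N2 males for fln-2(ot611), a background allele in some lab stocks that may be what masks the lethargus deficit of the stock ceh-17 strain. It's a long shot for your mutant, but allele-specific PCR will quickly show whether it tracks with sleep.

Keep the booking, and freeze all five lines and both parents now. Image two short-sleeping lines, both normal lines and a reporter-only sibling, analysing each separately. Making the allele directly in the GCaMP parent would give the cleanest comparison if it's ready in time. If the crosses are ambiguous, sequence all seven strains, since a suppressor could be a finding in itself.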